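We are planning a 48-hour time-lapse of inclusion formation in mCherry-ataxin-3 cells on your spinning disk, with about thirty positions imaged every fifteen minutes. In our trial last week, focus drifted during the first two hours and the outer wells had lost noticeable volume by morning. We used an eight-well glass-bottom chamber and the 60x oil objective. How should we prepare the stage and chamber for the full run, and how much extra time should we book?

Book three extra hours before the run and one after, so about 52 in total. The early drift was most likely thermal settling, and the volume loss points to poor humidification.

- Warm the enclosure, stage insert, objective and oil to 37°C for at least three hours, or overnight if the system is free. Use an objective heater if there is no full enclosure, since the oil draws heat from the cells.
- Fill the humidifier and any stage reservoir with warm sterile water, and use 5% CO2 at the lowest recommended flow. Check for leaks and cover unused openings.
- Use 400 to 500 µL of equilibrated medium per well if your chamber allows. If you can spare the four end wells, fill them with PBS and put the cells in the middle.
- Clean the glass, clamp the chamber flat, and spread oil suited to 37°C under all the wells you will image. Visit every position a few times to check for bubbles or dry patches.
- Let the mounted chamber settle for an hour before saving final positions. Use hardware autofocus with individual offsets if available, or software autofocus in transmitted light otherwise, and add about 2 µm to each end of the stack.

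For the three setup hours, I would allow one for mounting and finding fields on the prewarmed system, one for settling, and one for refocusing and watching the first few cycles. Add the warm-up time if you cannot preheat beforehand. Keep stage travel short and slow so the oil follows, and confirm that a full cycle takes comfortably under fifteen minutes.

Check focus and water levels that evening and again each morning. If you can, test the humidity overnight first by weighing a filled chamber before and after. If it loses more than about 2 to 3%, use a gas-permeable seal or an overlay of embryo-grade mineral oil, avoiding oil if you are using hydrophobic drugs.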